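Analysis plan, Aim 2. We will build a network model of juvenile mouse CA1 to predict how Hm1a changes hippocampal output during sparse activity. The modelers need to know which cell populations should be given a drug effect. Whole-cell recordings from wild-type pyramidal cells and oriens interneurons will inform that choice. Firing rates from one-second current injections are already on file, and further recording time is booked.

Drug effects will be assigned from synaptically evoked spike probability, because step firing rates can remain unchanged in responsive cells. For each neuron, we will set Schaffer collateral stimulation to evoke four to six spikes per ten shocks at 1 Hz, without blockers, and retain that intensity in 50 nM Hm1a. Each population's mean change will be compared with time-matched vehicle. We expect increases in both populations despite intact inhibition. Pyramidal effects will therefore be estimated from the data, since fixing them at zero would bias the model toward predicting reduced output.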